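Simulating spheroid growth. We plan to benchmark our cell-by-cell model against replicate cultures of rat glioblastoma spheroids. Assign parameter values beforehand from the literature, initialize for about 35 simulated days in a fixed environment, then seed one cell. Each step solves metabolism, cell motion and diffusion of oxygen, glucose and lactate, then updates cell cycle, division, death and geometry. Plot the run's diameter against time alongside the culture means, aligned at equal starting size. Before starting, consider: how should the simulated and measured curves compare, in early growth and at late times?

While the cluster is small, oxygen and glucose reach every cell, so growth should be nearly exponential. Once the radius exceeds roughly 100 to 200 µm, the centre becomes starved, then necrotic. Division is confined to a rim of fairly constant thickness, making diameter increase about linearly.

Could other plausible literature values change the comparison? Cycle time sets the early rate, and uptake rates set rim thickness and the later slope, so the numbers would shift. But removing the transition would require nutrients to penetrate far deeper than realistic consumption allows. The values are also fixed beforehand, so agreement cannot come from tuning, and aligning at equal size removes the offset from starting with one cell.

The curves should therefore have the same shape and track each other reasonably well, lying closest in early, near-exponential growth. At late times both should settle into roughly linear growth, possibly slowing further as dead material is lost, with any difference in slope gradually opening a gap.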